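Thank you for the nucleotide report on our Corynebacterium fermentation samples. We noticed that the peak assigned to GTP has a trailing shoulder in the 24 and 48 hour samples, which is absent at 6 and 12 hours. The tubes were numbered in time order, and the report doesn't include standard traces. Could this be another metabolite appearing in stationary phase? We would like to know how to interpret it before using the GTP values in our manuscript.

It could be, but please hold off using the 24 and 48 hour GTP values for now. If the tubes were injected in numerical order, column deterioration during the run would give the same pattern, as could a heavier matrix in the later samples.

We should first check the injection order and standard traces, and send you those. Shoulders on other peaks or late standards would point to the column. On ion-pair C18, one possible cause is metal buildup broadening triphosphate peaks, which we could check with an EDTA wash. The deciding test is to reinject a 48 hour sample, then a 6 hour sample, between standards, before any washing. If the shoulder stays with the late sample, dilution, a GTP spike and UV spectra should help distinguish overload from another compound.

A second compound would inflate GTP and need a shallower gradient or LC-MS to resolve. Please keep any remaining extracts at -80 °C.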